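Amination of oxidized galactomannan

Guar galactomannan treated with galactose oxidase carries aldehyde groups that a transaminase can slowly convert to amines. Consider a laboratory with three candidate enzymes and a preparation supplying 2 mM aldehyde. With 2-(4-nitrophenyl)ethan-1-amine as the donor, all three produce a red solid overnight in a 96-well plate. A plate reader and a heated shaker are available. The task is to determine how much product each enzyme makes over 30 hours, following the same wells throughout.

The solid forms when deaminated donor reacts with unused donor. Resuspending it gives an opaque mixture whose absorbance is only semi-quantitative. If the sealed plate is shaken upside down, however, the solid gathers on the adhesive as a transparent layer suitable for photometry.

1. Prepare quadruplicate 200 µL reactions in a clear plate, containing the polymer, 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL transaminase in 50 mM HEPES, pH 7.5. Include blanks, and standards with 0.1–1.0 mM pyruvate as the acceptor.
2. Seal tightly with optically clear adhesive PCR film and record a baseline.
3. Shake film side down at 37 °C and 600 rpm, with the liquid against the adhesive.
4. At each time point, turn the plate upright and read through the attached film at 440 nm, averaging nine positions per well.
5. Invert and continue. Never replace the film, since it holds the accumulated signal and later readings would be too low.
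6. Let the standards react to completion, about 24 hours, confirming depletion by HPLC if possible. Fit a line to their blank-corrected absorbances.

Product in mM equals (blank-corrected absorbance − intercept) / slope. Percent conversion equals 100 × product / initial acceptor concentration. State whether the acceptor means all oxidizable residues or only oxidized ones, as these can differ about twofold.

The response is quantitative to 1.0 mM product, here half the aldehyde. For higher yields, use less volume per film area and recalibrate. Check linearity and leakage with any new film, and the stability of standards beyond 36 hours.

Gelled polymer can trap color. After the last reading, peel off the film, rinse it with water, mount it on a clean plate, and read film and liquid separately. If much color remains in a one-pot oxidation and amination, reduce the oxidase until yield begins to fall.

Compare entire curves, because a fast enzyme may inactivate early. The assay measures donor consumption and has little independent validation on polymers, so confirm important yields by direct product analysis.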